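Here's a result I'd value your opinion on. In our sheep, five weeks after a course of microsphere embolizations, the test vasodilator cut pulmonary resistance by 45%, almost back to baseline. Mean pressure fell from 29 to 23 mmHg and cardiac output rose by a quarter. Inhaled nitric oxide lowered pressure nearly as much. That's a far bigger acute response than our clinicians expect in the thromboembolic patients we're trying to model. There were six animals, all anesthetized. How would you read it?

I'd read it as real vasodilation in a model whose raised resistance is still mostly tone. Fixed obstruction wouldn't reverse almost to baseline, and the nitric oxide response points the same way. It shows that the drug is active, but probably overstates what patients would get.

The tone may come from the embolic injury itself, especially in newly muscularized vessels. Anesthesia is the other main suspect, since recumbent sheep readily develop atelectasis, bloat, hypoxemia and hypercapnia. Check the recorded blood gases first. Some of the fall may also reflect higher output recruiting vessels, although flow alone wouldn't lower pressure.

Check the wedge pressures too. Your figures give a 37% fall in total resistance, and 45% fits a steady wedge of about 9 mmHg, so make sure that was measured.

Next time, study them standing and awake, or with recruited lungs and normal gases. Give vehicle, nitric oxide at 20 to 40 ppm, the drug after washout, then both, ideally comparing pressures at matched flows. If the hypertension largely disappears awake, blame the preparation. If it persists and still reverses, you need more fixed obstruction, through further embolization or a lobar occlusion, confirmed by histology.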